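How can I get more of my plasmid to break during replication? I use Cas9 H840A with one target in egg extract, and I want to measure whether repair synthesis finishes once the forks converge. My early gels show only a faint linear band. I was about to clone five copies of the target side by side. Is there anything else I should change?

Hold off on that cloning. Five adjacent targets improve breakage but can erase detectable completion, perhaps because bound Cas9 gets in the way.

Stay with one and account for the unbroken molecules. From early linear (L) and circular (C) monomers, calculate f = 2L/(L + C). Across about six replicates, ask whether your normalized spanning fragment beats 1 − f/2, corrected for replication efficiency.

If you don't need Cas9, make same-strand nicks between tet operators with a nicking endonuclease, remove it, and keep Tet repressor bound to prevent ligation. Expect nearly complete collapse with repair preserved.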